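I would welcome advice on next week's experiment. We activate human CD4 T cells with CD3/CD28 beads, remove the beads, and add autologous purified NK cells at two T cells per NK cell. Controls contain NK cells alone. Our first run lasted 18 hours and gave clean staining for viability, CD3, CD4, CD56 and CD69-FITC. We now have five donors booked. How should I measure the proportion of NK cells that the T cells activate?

The events in your mixed wells come from cells that have spent hours touching and separating. Those encounters can activate an NK cell and leave T cell CD3 on it, and co-cultured NK cells may also become CD4-dim. Requiring both markers to be absent would probably remove responders preferentially.

The main change is to dye the NK cells before they meet the T cells. Verify purity, incubate with 5 µM CFSE at room temperature for 10–15 minutes, quench, and wash thoroughly. Move CD69 off FITC. Use the same labelled preparation in both arms, with unlabelled NK-only and T-only controls for dye effects and background.

Collect using EDTA and pipetting. Score CD69 among live CFSE-positive singlets, checking CD56 but accepting CD3-positive and CD4-dim cells. Suspect conjugates where pulses are wide and CD4 matches T cell brightness.

The loss at 18 hours is not well established, so try the conventional gate on these same files. For each donor, multiply the fraction it excludes by the retained cells' CD69 percentage minus the excluded cells' percentage. That gives the error you avoided.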